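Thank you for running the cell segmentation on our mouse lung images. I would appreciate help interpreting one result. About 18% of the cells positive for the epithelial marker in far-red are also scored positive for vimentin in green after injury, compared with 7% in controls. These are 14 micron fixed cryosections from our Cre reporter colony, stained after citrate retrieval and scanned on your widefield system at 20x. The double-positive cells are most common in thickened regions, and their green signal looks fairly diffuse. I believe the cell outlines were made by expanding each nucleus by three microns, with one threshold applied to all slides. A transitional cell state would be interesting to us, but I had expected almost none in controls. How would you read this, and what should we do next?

I would not read this as a transitional state yet. The likeliest explanation is signal from neighbouring cells. A 14 micron section holds overlapping cells, widefield adds out-of-focus light, and a three micron expansion readily takes in vimentin-rich fibroblasts, endothelium and macrophages. That could produce both the 7% baseline and the rise in crowded, thickened regions.

Some of the green may also not be vimentin, which should look filamentous at high resolution. Injured lung is often more autofluorescent, so a single threshold can inflate its counts. Please also check which reporter these mice carry. GFP, YFP or ZsGreen would share this channel, and citrate retrieval does not always eliminate their fluorescence. With an epithelial Cre driver, that would become a leading suspect.

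The quickest check is to overlay the outlines on about 50 double-positive cells per group and see whether the green belongs to a neighbour. Then rerun the analysis with a one micron expansion. A steep fall in double positives supports spillover, although little change would not exclude cells stacked in depth.

Next, take injured and control sections through retrieval and staining without the vimentin primary, and image at the same settings. Persistent green confined to the Cre lineage suggests reporter, while green that also appears in a reporter-negative mouse suggests autofluorescence or secondary background. In either case, move vimentin to a channel that is dark on those sections, bearing in mind that mTmG also occupies red, and use them to reset the threshold.

The deciding experiment is confocal stacks at 40x or 63x with roughly 0.5 micron steps, using E-cadherin or EpCAM to outline cells. Look for vimentin filaments inside an epithelial boundary, score blind and compare per mouse. If confocal is unavailable, 5 micron sections will help. I would also stain for keratin 8 and claudin 4, since transitional alveolar cells express these strongly and need not express vimentin.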